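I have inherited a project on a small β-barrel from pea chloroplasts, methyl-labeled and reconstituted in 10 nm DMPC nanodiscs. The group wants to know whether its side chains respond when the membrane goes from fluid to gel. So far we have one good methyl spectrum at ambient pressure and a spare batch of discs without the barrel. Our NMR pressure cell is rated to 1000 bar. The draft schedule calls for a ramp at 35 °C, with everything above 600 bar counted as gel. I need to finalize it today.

That 600 bar boundary describes empty discs. Mine hold only about four lipid shells around the barrel, and simulations suggest that the inner two stay disordered to fit its surface while the outer ones gel late. One small protein can delay gelation by 600–650 bar, much like lowering the melting temperature by 10 °C.

First I need a corrected midpoint, P ≈ s(T − Tm) + ΔP. With a slope s of 60 bar/°C, a protein-free melting temperature Tm of 25 °C and that delay as ΔP, I get 1200–1250 bar at 35 °C. We would reach the cell's limit with mostly fluid lipids and call them gel.

So the change that matters most is the temperature. At 25 °C the loaded discs should still start fluid, with a midpoint near 600 bar, comfortably inside our range.

The offset rests on one protein, lipid and disc size, and ours could differ even in sign. I'll record one-dimensional proton spectra of both batches every 100 bar, equilibrating for 15 minutes per step, and find the sigmoidal inflections in acyl-chain intensity. Their separation is our offset. If signals stay strong without an inflection, I'll cool, and if they start weak, I'll warm. I won't trust the formula outside 25–35 °C.

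A smooth decline wouldn't establish gelation. I need the inflection to move to higher pressure with slight warming and to vanish in discs made from a low-melting unsaturated analog.

Then I'll assign phases from the loaded curve. Above its transition I'll write "gelled outer lipids with a probably fluid-like layer around the protein." NMR averages over all the lipids, so that distinction depends on simulations of scaffold-free bilayers.

Only then will I interpret the methyls. Lipid-facing ones may broaden, and interior ones may gain a second, slowly exchanging peak. Wherever a peak fades, I'll look for a growing partner before blaming relaxation.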